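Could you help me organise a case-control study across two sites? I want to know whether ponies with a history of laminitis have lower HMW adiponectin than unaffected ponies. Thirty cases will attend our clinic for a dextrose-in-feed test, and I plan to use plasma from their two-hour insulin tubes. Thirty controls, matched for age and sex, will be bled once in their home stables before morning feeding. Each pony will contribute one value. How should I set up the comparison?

First put both groups on the same sampling conditions. Your cases would be measured two hours into an in-feed glucose test, when median HMW adiponectin across horses and ponies is some 20–50% higher than at rest. Your controls would have no such lift. A real deficit in the cases could shrink, vanish or appear reversed.

1. At both sites, withhold hay and concentrates for three hours.
2. Bleed the controls at the end of that period, and bleed the cases at the same point, before their dextrose feed.
3. Complete the clinic test, using the two-hour blood for insulin.
4. Put matched cases and controls on the same assay plates and compare their resting concentrations.

Statistical adjustment cannot repair the original design, because sampling time would coincide completely with case status. Nor can you discount the case values by a set percentage, as the rise is variable and absent in about a third of animals. If a case misses its pre-meal draw, book a resting sample on another day.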